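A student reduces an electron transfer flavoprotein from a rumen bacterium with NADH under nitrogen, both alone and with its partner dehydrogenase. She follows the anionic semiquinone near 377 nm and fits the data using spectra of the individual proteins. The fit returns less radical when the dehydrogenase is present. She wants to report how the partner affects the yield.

**Which measurement should decide the yield?** Count radicals by electron paramagnetic resonance (EPR). Freeze matched endpoints with and without dehydrogenase, and compare double integrals against spin standards under identical, nonsaturating conditions.

**Why is her fit insufficient?** A bound partner can lower the semiquinone's absorbance while increasing its yield. Free-protein spectra then undercount it, so stimulation can resemble inhibition.

**How can she test this?** Mix preformed semiquinone with dehydrogenase and compare against the dilution-corrected sum of their spectra. Lower absorbance with unchanged spin count indicates an optical effect. Evidence covers only one protein pair, so hers needs checking.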